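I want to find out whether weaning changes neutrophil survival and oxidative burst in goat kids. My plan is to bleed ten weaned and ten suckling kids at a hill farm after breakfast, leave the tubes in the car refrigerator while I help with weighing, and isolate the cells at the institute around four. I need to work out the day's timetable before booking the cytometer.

Those tubes would wait about eight hours, which bothers me. In chilled blood from healthy heifers, viability after isolation holds near 90% for three hours, then drops to around 80% by six, when burst is also down. Goats may keep different time, so I need to check before I blame anything on weaning.

I'll take paired tubes from a few kids. One goes into isolation immediately, which means arranging a bench at the farm for a day. Its partner gets the real drive and my longest intended wait at a steady 4°C, clear of any ice. On both I'll run burst and annexin V with propidium iodide, excluding only debris and using a neutrophil marker validated for goats. Only double-negative cells count as viable, since dye exclusion alone would pass early apoptotic ones.

I'll skip the weighing and pilot a start within three hours of the first kid, shortening it if the pairs differ meaningfully. For the main run, I'll alternate weaned and suckling kids, log each delay and use the schedule the pairs support.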